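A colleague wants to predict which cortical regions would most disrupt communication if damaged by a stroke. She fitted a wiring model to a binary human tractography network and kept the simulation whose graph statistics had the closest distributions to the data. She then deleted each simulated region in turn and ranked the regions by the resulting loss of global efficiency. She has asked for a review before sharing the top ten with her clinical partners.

The ranking depends on where hubs and shortcuts lie, and her fit has established neither. Her criterion, max(KS), takes the largest cumulative distribution gap across degree, clustering, betweenness and edge length. Moving short edges to similarly short positions raises it sharply, probably by breaking triangles. Doing the same to long edges costs less but displaces more hubs. Her chosen network could thus miss nearly every real shortcut.

Before releasing any regional names, she should divide edges into those below 30 mm, from 30 to 90 mm, and above 90 mm. In each band, she should calculate recovery as shared edges divided by empirical edges, along with the fraction of generated edges absent from the data. She should also calculate the rank correlation between simulated and empirical regional degrees.

Pairs of real people, at matching parcellation and density, provide the standard that both max(KS) and degree correlation should reach. If long-edge recovery and degree agreement are poor, she should run the deletions on the empirical network and revise the wiring rule before trusting its predictions.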